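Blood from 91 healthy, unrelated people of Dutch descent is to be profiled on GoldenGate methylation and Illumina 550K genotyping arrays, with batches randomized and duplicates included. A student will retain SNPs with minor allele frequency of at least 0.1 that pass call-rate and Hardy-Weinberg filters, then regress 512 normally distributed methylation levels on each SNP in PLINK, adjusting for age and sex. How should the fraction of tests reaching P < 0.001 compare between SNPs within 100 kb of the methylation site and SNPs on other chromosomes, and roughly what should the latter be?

The fraction should be clearly higher for SNPs within 100 kb, while for SNPs on other chromosomes it should be about 0.001, or one test in a thousand.

Nearby variants often influence methylation strongly enough to be detected in 91 people, and linkage disequilibrium spreads each signal across neighbouring SNPs. True effects from other chromosomes are rare and usually weak, so almost all those tests are null and pass at the nominal rate.

Hidden ancestry or batch effects could inflate that rate, but only if associated with both genotype and methylation. Unrelated participants of shared ancestry and randomized batches leave little scope for this, while common alleles and normally distributed traits keep the P values well calibrated.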